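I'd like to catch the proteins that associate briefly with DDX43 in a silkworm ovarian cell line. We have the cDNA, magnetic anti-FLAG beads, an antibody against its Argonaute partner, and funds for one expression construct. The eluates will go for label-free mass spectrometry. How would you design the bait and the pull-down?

You are chasing contacts made by an enzyme that lets go as it works. Complexes like these can dissolve during isolation, so it helps to interrupt the cycle. Doing so genetically, however, alters the protein before any complex has formed, and can damage the binding you hoped to preserve.

The tempting choice here is the motif II E→Q mutation that traps Vasa. In DDX43 it gives poorer Argonaute recovery than wild type, despite clamping RNA with ATP present. Its effect on other partners is unknown, but your only construct would already be worse at catching the one you know.

Clone the full-length wild type, and try interrupting it at lysis by withdrawing the magnesium required for hydrolysis. The buffer is 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, with no magnesium or ATP added. Check that your beads tolerate the reductant, bind for an hour at 4°C, and wash three times in the same solution.

Use your antibody for a small trial of this against 5 mM magnesium acetate replacing EDTA, and against magnesium plus ATP or AMP-PNP, reading Argonaute relative to bait. EDTA may well improve recovery, but one partner cannot speak for all, since nucleotide brings some onto helicases and pushes others off. Send conditions with and without it for mass spectrometry, each with a negative control.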